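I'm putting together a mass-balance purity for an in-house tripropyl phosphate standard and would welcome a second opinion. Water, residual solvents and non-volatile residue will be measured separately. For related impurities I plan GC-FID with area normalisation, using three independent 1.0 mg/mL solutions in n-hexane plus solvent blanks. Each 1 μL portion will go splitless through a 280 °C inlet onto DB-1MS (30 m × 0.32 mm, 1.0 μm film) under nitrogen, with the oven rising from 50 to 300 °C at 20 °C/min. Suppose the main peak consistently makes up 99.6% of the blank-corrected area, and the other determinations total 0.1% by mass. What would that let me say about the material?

Area normalisation treats every compound as giving the same FID signal per unit mass, whereas the response roughly follows carbon content. Tripropyl phosphate is only about 48% carbon, so a hydrocarbon impurity would be over-represented and a smaller phosphate ester under-represented. This matters little here because the error acts on just 0.4% of the area. Likely relatives, such as mixed alkyl phosphates, should respond within a few tens of percent of the main compound, shifting the purity by roughly 0.1 percentage point. Even a twofold error in either direction for every impurity would put their total between about 0.2 and 0.8%.

You could therefore assign a mass-balance purity of about 99.5% by mass, calculated as 99.6% × (1 − 0.001). Make sure any residual solvent is counted only once. Report that the related impurities were determined by GC-FID assuming equal response, and give an uncertainty combining that assumption with the replicate scatter and the water, solvent and residue measurements. That is a reasonable assignment for an in-house standard.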